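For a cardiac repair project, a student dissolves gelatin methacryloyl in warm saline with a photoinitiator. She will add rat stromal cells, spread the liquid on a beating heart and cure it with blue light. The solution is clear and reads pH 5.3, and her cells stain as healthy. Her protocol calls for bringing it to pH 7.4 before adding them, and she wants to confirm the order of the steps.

**1. When does adding base first spoil a cell coat?**

It does so with PuraMatrix, a self-assembling peptide. NaOH clumps it and increases cell death, while sonicating the clumps gives a coat that the heart soon loses.

**2. Does that apply to her material?**

No. Warm gelatin methacryloyl stays dissolved at neutral pH, and light triggers its crosslinking.

**3. How should she proceed?**

She should follow her protocol: stir in dilute NaOH at 37 °C until the pH is 7.4, add cells, spread and cure. Routine viability and retention checks follow.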